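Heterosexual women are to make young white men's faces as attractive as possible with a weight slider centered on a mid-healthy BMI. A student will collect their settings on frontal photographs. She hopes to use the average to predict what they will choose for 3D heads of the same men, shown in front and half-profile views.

**Which way is her prediction likely to miss?** It will probably be low. Women slim such photographs but leave two-view 3D faces near the starting weight, roughly 1.4 BMI units heavier.

**What should she measure?** She should have the same women adjust both versions in randomized blocks, using two differently centered ranges, and average their 3D-minus-photograph differences.

**What should she then use?** If means track the midpoint, she should suspect indifference or range bias. If the formats agree, she keeps her average. If a steady gap appears, she tries adding it.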